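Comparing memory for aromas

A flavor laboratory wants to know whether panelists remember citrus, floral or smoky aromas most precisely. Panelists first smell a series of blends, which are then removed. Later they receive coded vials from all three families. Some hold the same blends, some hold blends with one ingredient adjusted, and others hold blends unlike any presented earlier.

It is tempting to ask whether each blend was presented before and count rejections of adjusted blends. Yet a panelist who cannot retrieve the original will reject its variant too. A forgettable family can therefore come out on top.

Provide three answers, explained identically to everyone: "old" for an identical blend, "similar" for one resembling an earlier blend, and "new" for a wholly unfamiliar one. For each panelist and family, compute:

Discrimination = P(similar | adjusted) − P(similar | unrelated)

Recognition = P(old | repeated) − P(old | unrelated)

The subtractions correct for each family's tendency to attract those answers. Compare discrimination with a repeated-measures analysis. A score built on "new" answers may rank the families differently and should not decide the matter.

When a family scores poorly, inspect the answers to its adjusted blends. Surplus "old" answers point to confusion, and surplus "new" answers to failed retrieval. Support for this scoring comes mainly from pictures, so pilot it with aromas. If exact repeats often draw "similar," panelists may be using it to mean "unsure."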